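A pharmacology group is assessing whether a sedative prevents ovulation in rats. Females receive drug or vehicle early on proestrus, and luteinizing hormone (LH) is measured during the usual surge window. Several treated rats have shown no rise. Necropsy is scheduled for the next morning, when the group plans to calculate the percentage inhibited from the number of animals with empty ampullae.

Search both oviducts from end to end before counting any rat as inhibited. The reason follows from how an ampulla comes to be empty.

Released oocytes enter the ampulla, stay temporarily, and move toward the uterus. At necropsy, let A rats have ampullary oocytes, D have oocytes only further down, and Z have none. The total is N = A + D + Z.

Empty ampullae occur in the fraction (D + Z)/N, whereas the fraction without detected ovulation is Z/N. The planned calculation therefore runs high by D/N. Flat LH cannot separate D from Z, because it describes only the hours sampled.

To obtain D, collect intact oviducts when vehicle controls have cumulus-enclosed oocytes in swollen ampullae. Under a microscope, open every tube with an empty ampulla along its length in buffered saline, recording oocyte number and location. Report damaged, empty specimens separately.

Rats in D apparently ovulated early, while those in Z might have ovulated later. The supporting evidence is limited and comes from stressed mice, so verify any apparent advance by collecting earlier in additional rats.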